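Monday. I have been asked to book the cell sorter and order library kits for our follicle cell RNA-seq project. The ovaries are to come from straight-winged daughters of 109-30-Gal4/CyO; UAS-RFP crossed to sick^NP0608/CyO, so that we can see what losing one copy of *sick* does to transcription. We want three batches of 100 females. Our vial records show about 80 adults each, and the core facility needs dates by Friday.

The dates depend on the supply of females, so I should first ask whether this genotype lives. The usual one third would mean about 23 vials. But that assumes the driver chromosome provides normal *sick*. In fact, 109-30-Gal4 sits in *sickie* itself and does not complement the lethal NP0608 allele. These daughters would have both copies impaired, and I should expect practically every adult to be curly. I would be booking a sorter with nothing to sort.

I have no progeny counts or lethal stage for this combination, so I can run a small cross to look for escapers. If all n adults are curly, the approximate 95% ceiling on the straight-winged fraction is 3/n.

Meanwhile, I will propose driving *sick* RNAi with 109-30-Gal4, held off until adulthood by temperature-sensitive Gal80. The controls need that driver too, since it may already reduce *sick* function. After piloting the new cross, I will take the observed fraction f of usable adults and set at least 2 × 300/(80f) vials. The kits and dates can wait for that number.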